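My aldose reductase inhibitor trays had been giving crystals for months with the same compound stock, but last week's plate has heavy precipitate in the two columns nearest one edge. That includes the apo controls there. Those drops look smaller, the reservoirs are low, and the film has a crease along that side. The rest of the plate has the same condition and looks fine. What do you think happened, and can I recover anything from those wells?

The crease almost certainly broke the seal, and those two columns dried out. Low reservoirs and shrunken drops mean water escaped, driving up both protein and precipitant until the protein crashed. The apo controls and the healthy remainder of the plate clear your compound stock.

You may get something back, though fresh drops are the better bet.

1. Reseal the plate now, replacing just the damaged strip if you can, and check the third column for early shrinkage.
2. Look through the precipitate under crossed polarizers or UV. Harvest any crystals promptly into a cryoprotectant based on the remaining reservoir, bearing in mind that dried drops also grow salt.
3. Replace the affected reservoirs with fresh solution at the original volume, add enough water to return the drops to their neighbors' size, and reseal.
4. Give them two or three days. If they clear, streak seed from a good well. Brown precipitate or skin that persists is probably denatured protein, so write those off.

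Meanwhile, repeat any inhibitors that were only in those columns. If a rescued crystal gives data, check its unit cell before merging with other datasets, since dehydration can shrink it. On the next plate, run a roller over the film, check for an unbroken seal around each edge well, and replace any film that creases.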